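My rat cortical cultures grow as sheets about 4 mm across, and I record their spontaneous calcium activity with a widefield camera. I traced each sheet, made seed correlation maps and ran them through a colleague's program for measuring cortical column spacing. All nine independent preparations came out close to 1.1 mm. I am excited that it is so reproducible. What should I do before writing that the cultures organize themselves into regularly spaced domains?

Give the program nine maps with no domains. Fill each culture's traced outline with a constant correlation, or a smooth nonperiodic decay with matched noise if the program subtracts the mean, and keep every setting unchanged. A sheet that fires as one makes a plateau, whose edge can give a wavelet fit the same answer in every similarly sized culture.

Run a paired test of real against filled-outline values, reporting both and the difference's confidence interval. Claim regular domains only if the values differ and you can see repeating patches. Otherwise, call the spacing unestablished.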